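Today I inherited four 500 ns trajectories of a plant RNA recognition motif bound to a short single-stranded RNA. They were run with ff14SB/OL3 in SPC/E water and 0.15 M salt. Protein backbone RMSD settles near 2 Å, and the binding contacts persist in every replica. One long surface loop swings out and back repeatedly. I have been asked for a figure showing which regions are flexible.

A rushed write-up could wrongly dismiss this loop as solvent-induced damage and throw away usable trajectories. I would have that worry with ff19SB/OL3 in polarizable O3P, where loops and termini can be the first parts of a protein to come undone. I would also be wary of long OPC runs, which can lose interface contacts or intricate RNA structure.

These runs used ff14SB/OL3 in SPC/E, so neither cause is present. This is already the fixed-charge setup I would turn to for comparison. The steady fold and lasting binding contacts fit an ordinary mobile loop on an intact domain.

I'll do the standard analysis. After dropping the initial relaxation, I'll align frames on the protein's core backbone, calculate each residue's root mean square fluctuation in each replica, and plot the mean with the spread between replicas. An overlay of representative loop positions will go beside it. The caption will call the loop flexible in these simulations, since stability alone cannot establish accuracy. Nothing here calls for a rerun.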